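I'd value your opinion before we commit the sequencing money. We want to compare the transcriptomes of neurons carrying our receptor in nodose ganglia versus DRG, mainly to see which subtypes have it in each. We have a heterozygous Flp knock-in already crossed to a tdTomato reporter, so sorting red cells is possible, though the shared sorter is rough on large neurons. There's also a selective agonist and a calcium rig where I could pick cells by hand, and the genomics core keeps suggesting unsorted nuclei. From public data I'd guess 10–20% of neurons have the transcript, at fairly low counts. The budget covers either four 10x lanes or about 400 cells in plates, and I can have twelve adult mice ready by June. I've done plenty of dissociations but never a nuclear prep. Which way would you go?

I'd sort the red cells gently and run them on 10x, but only if the reporter captures most receptor-positive neurons in both ganglia. A Flp cross can label well in nodose yet miss most in DRG, possibly the weak expressers, which could masquerade as a subtype difference.

Assigning subtypes benefits more from cell numbers than depth, and this uses your dissociation experience. The reporter also identifies cells in which a scarce transcript would drop out. With unsorted nuclei, most reads would go to glia and negative neurons, and you'd miss many true positives.

1. Validate the reporter in two mice with RNAscope for the receptor alongside tdTomato. In each tissue, divide double-positive neurons by all transcript-positive neurons for sensitivity, and by all red neurons for predictive value. Developmental Flp activity could label neurons that no longer express it. Measure the red cell sizes while you're there.
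2. Use two more for a trial sort, with a 130 µm nozzle if available, low pressure, a viability dye and generous scatter gates. Collect into medium containing BSA, and compare sizes before and after sorting to see whether the large neurons survive. Test the agonist on both red and unlabeled cells.
3. Split the remaining eight into two independent pools, each providing one nodose and one DRG lane. Keep DRG levels consistent and balance the sexes. Aim for 1,000 to 3,000 recovered neurons per lane, accepting that nodose may yield only hundreds. Count under a microscope, since sorter counts run high.
4. Map the cells onto published atlases, separating nodose from attached jugular neurons with Phox2b and Prdm12. Confirm the main subtype proportions in sections using the receptor probe, because dissociation skews them and two pools support only modest statistics.

If the pilot loses large neurons or yields too few cells, handpick red cells into plates for Smart-seq, about 200 per tissue across all sizes. You'll detect the receptor better, but may miss rare subtypes.

If the reporter proves a poor match in either tissue, pick agonist responders from both regardless of color, though this is slow and favors cells in which the receptor couples to calcium. Nuclei also become attractive, although I'd first try RNAscope with subtype markers, which might answer your main question without sequencing.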